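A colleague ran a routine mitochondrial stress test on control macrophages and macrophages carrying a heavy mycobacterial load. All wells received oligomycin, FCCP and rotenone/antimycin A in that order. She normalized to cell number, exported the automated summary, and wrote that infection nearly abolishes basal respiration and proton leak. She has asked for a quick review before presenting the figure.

The suppression may be overstated. Her software subtracts the final reading as background, but heavily infected cells can consume extra oxygen after FCCP and the inhibitors. She should inspect the raw traces. Any that end above baseline invalidate the subtraction, and even positive results may be too low. She should then rerun with six or more matched wells per condition receiving vehicle in place of FCCP. Their mean minimum after rotenone/antimycin A is that condition's background. Last baseline minus this value gives basal respiration, and the oligomycin minimum minus it gives leak.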